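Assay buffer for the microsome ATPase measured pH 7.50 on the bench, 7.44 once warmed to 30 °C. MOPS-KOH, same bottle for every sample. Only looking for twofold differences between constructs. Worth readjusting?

No, use it as it is. MOPS becomes slightly more acidic as it warms, by roughly 0.01 pH units per degree, so a drop of 0.06 between the bench and 30 °C is just what you'd expect. Any effect on activity should be small beside a twofold difference, and every construct sees the same buffer.

Record it as pH 7.44 at 30 °C and make future batches the same way. Prewarm the reaction mix so that all samples start at the same temperature, and if your ATP stock is homemade, make sure it was neutralised, since that can move the pH much further than warming does.

Variation between microsome preps will matter more. I'd compare three independent preps per construct in the linear range of the assay, subtract an empty-vector or inhibitor control, and normalise to expression on a blot.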